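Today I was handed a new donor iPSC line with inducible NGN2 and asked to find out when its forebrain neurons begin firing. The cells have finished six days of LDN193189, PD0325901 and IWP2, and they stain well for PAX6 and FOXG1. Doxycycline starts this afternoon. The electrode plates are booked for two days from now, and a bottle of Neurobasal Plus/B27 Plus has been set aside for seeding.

That bottle would reach the neurons just two days after induction begins, while their regional identity can still change. Finishing patterning ahead of doxycycline was right, but it will not stop Plus from raising posterior genes such as HOXA1 and lowering TBR1. I would still see spikes and suspect nothing. Instead, I will seed in standard Neurobasal with B27 minus vitamin A and save the Plus for day seven. Retinoids are only the suspected cause, so I will verify the outcome with FOXG1, TBR1 and HOXA1 in spare wells at two weeks.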